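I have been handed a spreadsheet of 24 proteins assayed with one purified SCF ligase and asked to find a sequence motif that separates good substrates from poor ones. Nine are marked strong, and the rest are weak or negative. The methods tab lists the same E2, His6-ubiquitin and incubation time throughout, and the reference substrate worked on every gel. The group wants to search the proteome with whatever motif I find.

My motif will only be as good as these labels. His6 on ubiquitin can suppress one substrate while sparing another, so the reference cannot vouch for my fifteen low scorers. Ligase-dependent positives still count. Nobody knows how common this bias is, so I need a direct check. I'll request matched time courses with tagged and untagged ubiquitin, blotted for each substrate. Then I'll relabel everything by its initial ligase-dependent conversion rate with untagged ubiquitin, calculating conversion from the unsaturated, unmodified band as 1 − U(t)/U(0). The motif search comes afterward.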